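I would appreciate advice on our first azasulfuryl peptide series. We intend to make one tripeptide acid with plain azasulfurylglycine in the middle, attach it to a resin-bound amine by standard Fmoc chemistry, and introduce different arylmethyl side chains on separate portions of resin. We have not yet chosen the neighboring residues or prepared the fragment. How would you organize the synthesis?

Design the fragment with Alloc on its N-terminus and Fmoc on its sulfonyl-bound hydrazide nitrogen. If that nitrogen is bare during activation, the resin can receive mostly the N-terminal residue and still pass a Kaiser test. Only one fragment and resin pairing supports this, but I would protect any similar fragment.

Stir the Alloc tripeptide tert-butyl ester in aqueous dioxane with Fmoc-OSu (1.3 equivalents) and sodium carbonate (1.5), first at 0 °C for an hour and then at room temperature for 18 hours. Plan on two columns and a loss near one third. Remove the ester in 1:1 TFA/dichloromethane over 90 minutes. An 18-hour coupling in DMF with acid, diisopropylcarbodiimide and HOBt (1.25 equivalents apiece) brings the fragment in whole. Cap, and verify by LC-MS.

Next, apply 20% piperidine twice for 30 minutes. Give each DMF-swollen portion 3 equivalents each of its bromide and 40% aqueous tetraethylammonium hydroxide for 18 hours. Expect half to three-quarters monoalkylation, usually with some dialkylation. Start by making enough Alloc ester to cover these losses.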